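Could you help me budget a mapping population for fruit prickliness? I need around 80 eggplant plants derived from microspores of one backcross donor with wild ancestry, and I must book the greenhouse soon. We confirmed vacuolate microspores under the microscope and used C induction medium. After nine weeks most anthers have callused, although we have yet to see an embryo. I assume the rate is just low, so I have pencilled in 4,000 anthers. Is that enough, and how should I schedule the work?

Hold the booking until you have a medium that gives embryos. Your present yield is zero, which cannot support any budget. Well-staged anthers that only callus on C medium may respond quite differently to another recipe.

First, plate three replicates of 15 anthers on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, with matching C controls. Use buds chilled for a day at 4 °C. Give eight days of darkness at 35 °C, then 25 °C with a 16-hour day, subculturing on R medium every 15 days. Direct embryos can develop within a month. Support for this recipe is limited to one family, so your pilot decides.

Next, calculate anthers as target embryos divided by normal embryos per plated anther. With roughly 40% establishing, 80 plants need 200 embryos. If your yield were 0.5, you would plate 400 anthers, whereas 0.2 would require 1,000.

Finally, allow time and spare plants for chromosome doubling, because most regenerants may be haploid. Before mapping, use flow cytometry and markers heterozygous in the donor to exclude somatic plants.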